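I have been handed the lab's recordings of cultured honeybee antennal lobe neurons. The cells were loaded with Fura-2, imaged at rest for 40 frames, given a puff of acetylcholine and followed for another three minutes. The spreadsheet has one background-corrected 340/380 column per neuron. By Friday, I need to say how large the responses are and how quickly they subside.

My instinct is to subtract each resting average, but that assumes the ratio cancels fading. The two signals can fade unequally, tilting the trace and distorting both measurements.

So I'll first fit D(t) = a·exp(−bt), with b free to take either sign, to the field-averaged ratio before the puff. I'm tempted to include the tail, but calcium may linger there, and I'd erase real signal. I'll extend the curve forward, multiply each neuron's ratio by D(0)/D(t), and only then subtract baselines and measure. Silent neurons should come out flat.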